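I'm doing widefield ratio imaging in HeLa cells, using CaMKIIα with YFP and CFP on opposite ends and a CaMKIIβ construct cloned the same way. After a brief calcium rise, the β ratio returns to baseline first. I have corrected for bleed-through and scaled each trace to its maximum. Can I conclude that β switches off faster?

You first need to show that both constructs assemble. Terminal tags that α tolerates can disrupt β holoenzymes, at least in lysate. Fewer neighbouring subunits should mean less autophosphorylation and an earlier shutoff, whatever your optics or scaling.

Run cleared lysates on Superose 6 with fluorescence detection, comparing each sensor with its singly tagged isoform. Extra late peaks indicate poor assembly once a denaturing gel excludes cleavage. If you see them, alter linkers or add untagged subunits, confirm restored size, and image again. Credit the isoform only if the faster decay survives with assembly intact.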